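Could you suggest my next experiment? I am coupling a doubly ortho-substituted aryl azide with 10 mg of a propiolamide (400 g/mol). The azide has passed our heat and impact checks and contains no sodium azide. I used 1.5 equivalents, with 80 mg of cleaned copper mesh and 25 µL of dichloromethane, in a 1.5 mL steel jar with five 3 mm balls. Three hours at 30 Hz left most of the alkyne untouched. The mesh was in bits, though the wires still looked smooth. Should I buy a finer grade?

The smooth wires are the clue: your mesh has broken without visible etching, which suggests little chemical activation. Your jar also contains no sodium ascorbate. Leaving out a reductant seems logical with copper metal, but including it can raise the early yield about threefold for hindered partners. It may free Cu(I) from surface oxides and keep it reduced, though that explanation is unproven.

Before buying anything, load two jars as before and add 5.0 mg sodium ascorbate (1.0 equiv) to one. Mill both at 30 Hz and determine conversion at 3, 6 and 8 h by NMR with an internal standard. Keep going while it climbs. Even with ascorbate, three hours may show less than half of what you can get, so your present result could be several times too pessimistic.

Examine the wires again, then rinse out with dichloromethane, wash with 1 M HCl, water and brine, and run a column. Few substrates support this advice, so the plain jar is your check that it applies to yours.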